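What does a passed quality check tell you about a reagent?

Lots of antimycin A, which inhibits respiration, can all raise the same stress marker in heart-derived cells. Yet one may halt division while the others leave growth nearly normal. The reason is unknown, and repeating the experiment from that vial only repeats its peculiarity.

Kit-purified plasmid DNA can pass an endotoxin assay and still slow mouse tumours without carrying any therapeutic gene. Detergent extraction largely removes the activity, so it probably belongs to a contaminant that the assay overlooks.

In both cases the check is satisfied, while a quirk of the preparation is mistaken for biology.

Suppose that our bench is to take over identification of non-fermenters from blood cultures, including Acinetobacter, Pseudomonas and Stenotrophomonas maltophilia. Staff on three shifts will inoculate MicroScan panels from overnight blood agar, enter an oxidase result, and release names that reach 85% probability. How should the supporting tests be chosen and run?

The oxidase product is our vial or plasmid preparation, and the standard control strains are our reassuring assay. They cannot show that S. maltophilia may read positive with one product and negative with another. A positive entry can by itself make MicroScan report a different non-fermenter, so the species would be under-reported. No cause has been established, and there is no clean-up like the plasmid's. We therefore rely on comparison, through steps that are reasonable but not formally validated.

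1. Stock oxidase products from two manufacturers.
2. Test both on P. aeruginosa, E. coli and ten or more confirmed S. maltophilia, from the same plates, at each product's specified reading time.
3. Give the deciding vote to the product that reads S. maltophilia negative and still detects the positive control.
4. Confirm suspect positives with the other product, and record both readings. Retain positives on which they agree.
5. If the entry changes, recalculate the biotype from the original wells before considering a new panel.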